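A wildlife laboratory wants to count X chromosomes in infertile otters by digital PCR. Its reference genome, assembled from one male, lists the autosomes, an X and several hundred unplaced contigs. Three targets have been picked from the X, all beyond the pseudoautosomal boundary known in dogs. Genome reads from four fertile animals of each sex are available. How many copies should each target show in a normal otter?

Reads accumulate in proportion to copy number, whatever the label. The sequenced male carried a Y, and megabases of it may lie within his assembled X or autosomes, which dog boundaries cannot reveal.

Normalise each otter to its autosomal depth, then divide female by male depth in windows, keeping zeros. Copy numbers of 2:1, 2:2 and 0:1 give ratios of 2 for X-specific, 1 for autosomal or pseudoautosomal, and 0 for Y sequence. Mismapping lifts that zero, so treat ratios below 0.3 as candidate Y and confirm by male-specific PCR. Some real Y will score higher.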